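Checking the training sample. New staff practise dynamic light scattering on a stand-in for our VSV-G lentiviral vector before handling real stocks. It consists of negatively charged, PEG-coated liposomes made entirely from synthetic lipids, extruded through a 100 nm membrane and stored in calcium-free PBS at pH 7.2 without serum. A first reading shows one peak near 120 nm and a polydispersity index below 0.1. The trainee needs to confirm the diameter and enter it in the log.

Real VSV-G vector can form clusters near 400-500 nm in this buffer when there is little serum protein per virion, apparently by sticking through its envelope glycans. This sample contains only synthetic lipids and has no viral envelope glycoprotein, so that cause is absent. Size it in the ordinary way, with no serum titration.

1. Filter the PBS through a 0.2 µm membrane and use a clean cuvette. Large particles scatter so strongly that a little dust can distort the result.
2. Measure the buffer alone. Its count rate should be low and steady, which shows that the sample's signal will come from the liposomes.
3. Dilute the liposomes in that buffer until the count rate is within the instrument's recommended range. An overly concentrated sample can scatter light more than once and give a misleading size.
4. Enter the buffer's viscosity and refractive index, and let the cuvette reach 25 °C. The software calculates diameter as d = kT/(3πηD), where k is Boltzmann's constant, T is absolute temperature, η is viscosity and D is the measured diffusion coefficient. Wrong settings therefore shift the answer.
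5. Collect three runs and inspect the correlation curves. They should overlap and decay smoothly to a flat baseline, because a slow tail would point to dust or other large material.
6. Repeat at a further twofold dilution. An unchanged diameter shows that concentration is not biasing the reading.
7. Log the Z-average diameter, polydispersity index, buffer and temperature, so that the next operator can reproduce the measurement.

If the repeats agree, report single liposomes with a hydrodynamic diameter of about 120 nm. A value slightly above the nominal pore size is normal after extrusion, and the narrow distribution supports taking the peak at face value.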